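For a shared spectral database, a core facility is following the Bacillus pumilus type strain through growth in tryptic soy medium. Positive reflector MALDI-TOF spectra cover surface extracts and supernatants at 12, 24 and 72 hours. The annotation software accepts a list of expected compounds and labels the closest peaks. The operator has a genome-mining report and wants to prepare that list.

Treat the genome's products as candidates, promote them only on chemical evidence from this strain, and measure a known pumilacidin producer in the same run.

To see why, write the signal roughly as amount made × share in the fraction × detection efficiency. Any factor near zero erases the peak.

The first factor matters most here. Reference strains, including this one, can possess a lipopeptide cluster yet make nothing detectable, so software told to expect pumilacidin may label unrelated peaks. Require fragmentation, absence from medium blanks and consistent adducts at +22 and +38 Da.

The second factor determines where to look. Pumilacidin's share is high on cells, so inspect surface spectra at m/z 1050–1150. Plantazolicin may appear in those spectra near 1336.5 without it. A supernatant showing only bacillibactin at 883.4 settles nothing about pumilacidin.

The producer tests the third factor. If its ladder appears, extraction and detection work. Then verify the type strain's protein fingerprint and try LB and glucose–glutamate medium too. Continued absence supports "not detected in the conditions examined," although traces remain possible. Knowledge rests on few strains, so profile others before describing the species.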